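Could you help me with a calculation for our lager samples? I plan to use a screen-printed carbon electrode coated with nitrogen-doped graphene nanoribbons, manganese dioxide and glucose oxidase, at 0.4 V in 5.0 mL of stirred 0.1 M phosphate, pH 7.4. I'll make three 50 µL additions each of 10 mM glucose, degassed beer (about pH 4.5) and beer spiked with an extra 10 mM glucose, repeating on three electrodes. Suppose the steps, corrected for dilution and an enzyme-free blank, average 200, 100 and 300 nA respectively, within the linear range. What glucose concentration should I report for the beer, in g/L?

Let's start with the slope: 10 mM glucose gives 200 nA, so we have 20 nA per mM in the added sample. Now we ask what else each ingredient does.

Beer brings acid. Six additions total 0.3 mL, carrying roughly 10 µmol of acid against 500 µmol of phosphate. That lowers the pH by only a few hundredths, whereas we would need tenths to matter.

Beer also brings polyphenols and sulfite, which can oxidise on carbon or reduce manganese dioxide, plus protein and ethanol that could affect the coating. But each addition is diluted about a hundredfold, the enzyme-free blank removes direct currents, and the spike gives 300 − 100 = 200 nA, exactly matching the standard. So we see no meaningful loss of sensitivity. Degassing removes carbon dioxide, while the stirred buffer supplies the enzyme's oxygen.

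Finally, the enzyme reads only β-glucose, so freshly dissolved standard and spike could both under-respond. Letting the stock stand overnight, as usual, settles that.

We therefore get 10 mM × 100/200 = 5.0 mM, with no further dilution factor because the addition volumes match. At 180.16 g/mol, we report 0.90 g/L glucose, with 100% spike recovery.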